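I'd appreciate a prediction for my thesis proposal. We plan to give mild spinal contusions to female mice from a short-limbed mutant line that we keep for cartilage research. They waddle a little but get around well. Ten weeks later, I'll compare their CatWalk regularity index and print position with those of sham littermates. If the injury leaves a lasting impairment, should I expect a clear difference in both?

You could see little difference despite real impairment. That happens eight weeks after mild contusion in A/J males, whose shams already score poorly on both measures. The waddle makes it a risk to check in your line.

Record at least three uninterrupted crossings per mouse, with speeds, before surgery and in week-ten shams. If they score poorly, first try four-paw support and girdle support (both forepaws or both hindpaws alone), confirming that these separate injured mice from sham littermates after speed adjustment. Put that baseline check and Basso locomotor scoring in your proposal.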